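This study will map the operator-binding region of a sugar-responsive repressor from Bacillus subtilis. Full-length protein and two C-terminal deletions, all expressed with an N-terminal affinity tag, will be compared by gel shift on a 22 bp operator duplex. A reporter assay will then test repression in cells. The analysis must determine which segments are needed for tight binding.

The primary outcome will be Kd(deletion)/Kd(full length) for identically purified, untagged proteins, with the operator centred in 22, 40 and 60 bp duplexes. Reporter assays will test each terminus as the tag position.

Matching tags are insufficient because, in one DNA-binding enzyme, an N-terminal tag selectively impairs the truncation, whose untagged form shows a deficit only on longer DNA. This has not been established for operator recognition, so we will test it. We will assign a segment a binding role only where its defect survives tag removal, specifying the lengths.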